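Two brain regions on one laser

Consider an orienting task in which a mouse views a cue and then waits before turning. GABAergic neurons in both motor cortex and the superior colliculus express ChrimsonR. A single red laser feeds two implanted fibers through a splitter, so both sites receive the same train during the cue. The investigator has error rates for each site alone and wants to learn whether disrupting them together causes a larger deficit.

A quick experiment with a fast shared train could credit the cue period with errors that actually arise during the wait. Cortical suppression can far outlast opsin and synaptic decay, so a rate chosen to silence the colliculus may keep cortex inhibited after the light ends.

With 2 ms, 2 mW pulses, about 10 Hz can suffice in motor cortex, whereas the colliculus may need 20 Hz. These values are provisional and must be verified at each site. Using an optrode in awake animals matched for expression time, deliver cue-length trains at 5, 10, 20 and 40 Hz. Express suppression as one minus the ratio of illuminated to baseline firing, and time the recovery. Identify each region's lowest rate that gives almost total silence with recovery that is short relative to the wait.

Run the shared laser at the lower of the two rates, and report the other region as partly silenced. Collect the single-site comparisons at those same settings, because otherwise the number of sites is confounded with the strength of silencing.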